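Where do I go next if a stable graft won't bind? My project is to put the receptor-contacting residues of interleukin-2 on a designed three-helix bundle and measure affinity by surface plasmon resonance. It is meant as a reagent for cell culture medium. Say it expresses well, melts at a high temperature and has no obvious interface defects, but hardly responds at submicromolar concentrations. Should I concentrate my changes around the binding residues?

Scan single disulfides across the entire bundle, and be sure to include a scaffold-only pair bridging the far ends of the helices that hold your motif. Use positions at bonding distance that preserve the receptor contacts.

Staying near the binding residues can lose you the best variant. A distant pair can take a graft from undetectable at submicromolar concentrations to nanomolar apparent affinity, a gain of more than tenfold, and outdo pairs at the motif. It can do so with a parent already melting near 70°C. The precedent is one pair in a three-helix design, so there is no guarantee about your best site. Holding the motif in its binding shape more often is a plausible but untested reason.

Purify every variant as a monomer, check it on a non-reducing gel, and run a concentration series beside the parent, with interleukin-2 as the positive control. Measure even the ones you expect to change nothing. Before reporting an affinity, repeat it in solution, reranking there if the improvement goes away. Then keep whichever binds most tightly.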